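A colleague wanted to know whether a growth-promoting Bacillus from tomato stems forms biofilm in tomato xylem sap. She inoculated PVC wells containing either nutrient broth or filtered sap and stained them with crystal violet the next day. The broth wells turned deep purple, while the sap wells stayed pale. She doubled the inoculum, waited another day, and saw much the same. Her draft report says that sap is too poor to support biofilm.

Swapping broth for sap and adding cells treats growth as the only limit, overlooking attachment. Without something resembling the cellulose-rich vessel wall, her negative may be false. She should compare untreated glass with glass bearing carboxymethyl cellulose–dopamine, which can multiply coverage several times. Apply it at 20 mg/mL, with 20 µL of 1 M NaOH per mL, overnight at 37°C, then rinse three times. She should measure growth and percentage area stained, alongside matching sterile wells. The coating is unproven for her isolate and on PVC, so that check must precede any conclusion.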